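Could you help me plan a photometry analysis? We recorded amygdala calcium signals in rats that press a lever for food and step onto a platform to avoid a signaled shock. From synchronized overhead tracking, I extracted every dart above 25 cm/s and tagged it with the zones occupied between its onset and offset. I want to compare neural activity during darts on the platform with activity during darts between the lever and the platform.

Rebuild the tags before averaging any signals. Rats accelerate and brake below your threshold, so a "platform" dart may be the fastest piece of a trip from the lever. Your two conditions could contain the same behavior.

Take the track from 1 s before each onset to 1 s after offset, and relabel it as platform, lever, both or neither. Check a sample against video, and use zone order to separate arrivals from departures. Keep the signals aligned to the original onsets, then report the neural comparison under both sets of tags.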